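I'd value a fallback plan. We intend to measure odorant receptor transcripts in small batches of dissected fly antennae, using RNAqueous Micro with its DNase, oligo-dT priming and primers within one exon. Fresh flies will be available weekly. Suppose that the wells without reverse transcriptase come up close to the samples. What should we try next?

The temptation will be to repeat the cleanup that had just fallen short. But a step that leaves residue once may do so twice, and residue that an assay accepts as target inflates the answer. Here genomic DNA could make a silent receptor look expressed.

With small zebrafish embryo samples, some DNA survives both the RNAqueous DNase and a second digest, whereas RNeasy Plus Micro's gDNA Eliminator column alone removes nearly everything. We don't know why, so for antennae this is only a lead.

First confirm that no-template wells are blank. Then extract fresh antennae with RNeasy, and treat half of each eluate with a heat-labile double-strand-specific DNase. Test 2 ng without reverse transcription against your receptor and a multicopy fly repeat, which should catch residue that the receptor assay misses. If the undigested half gives only a faint repeat signal, the column suffices. If the receptor amplifies, use the digest, provided that retesting shows it clears that signal.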